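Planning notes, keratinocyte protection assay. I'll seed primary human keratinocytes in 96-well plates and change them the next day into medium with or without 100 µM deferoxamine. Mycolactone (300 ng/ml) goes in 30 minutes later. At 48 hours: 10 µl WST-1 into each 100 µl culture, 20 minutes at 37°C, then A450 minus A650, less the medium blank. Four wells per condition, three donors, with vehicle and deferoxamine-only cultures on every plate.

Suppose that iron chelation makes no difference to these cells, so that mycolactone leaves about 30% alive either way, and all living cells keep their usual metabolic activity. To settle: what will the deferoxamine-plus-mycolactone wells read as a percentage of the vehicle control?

WST-1 is reduced to a soluble formazan using reducing equivalents from living cells. Within the linear range, 30% of the cells working at their usual rate will give about 30% of the blank-corrected signal.

The deferoxamine is still in the wells when the reagent goes in, so could it add colour and look like protection? To lift the reading from 30% to even 40%, it would have to supply a tenth of the signal of a full, healthy well. It would need to reduce the tetrazolium directly or absorb at 450 nm. Deferoxamine is a hydroxamate chelator and a poor reductant compared with the thiols and ascorbate that trouble these assays, so 100 µM should make very little formazan in 20 minutes. The free chelator is colourless. Its iron complex does absorb near 450 nm, but the medium holds only a few micromolar iron at most, which would give roughly a few thousandths of an absorbance unit against a vehicle signal of probably several tenths. Neither route comes close. Any appreciable added colour would also push the deferoxamine-only wells above vehicle on the same plate, and I expect those to read about 100%.

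I'll keep the protocol as written and normalise each donor to its own vehicle wells. The deferoxamine-plus-mycolactone wells will read about 30% of the vehicle control, the same as mycolactone alone within well-to-well scatter.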